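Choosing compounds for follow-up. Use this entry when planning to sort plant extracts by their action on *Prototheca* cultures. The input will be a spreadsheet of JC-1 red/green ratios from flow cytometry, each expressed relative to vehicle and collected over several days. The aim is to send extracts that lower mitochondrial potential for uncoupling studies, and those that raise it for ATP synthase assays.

The organism is a walled alga, and ratios relative to vehicle do not show whether the dye works in it. In one *P. wickerhamii* strain, depolarizing CCCP can raise the ratio, for unknown reasons. Other strains may differ, but unchecked sorting risks sending extracts to the wrong assay.

1. Include vehicle and CCCP in every run, because each day's assignments depend on that comparison. Pilot 5, 20 and 50 µM CCCP to see whether the ratio falls.
2. Examine both channels, dye-free treated samples and membrane integrity, because extract fluorescence or broken cells can distort ratios.
3. Sort conventionally only when CCCP clearly lowers the ratio in the same cells and run, and those checks pass.
4. If CCCP raises the ratio, never swap the two lists, because the dye may not be reporting potential.
5. For runs with a rising, flat or missing control, record that fact and mark shifts as at most possible mitochondrial perturbations of unknown direction. Keep those extracts unassigned until an assay passes its own uncoupler control.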